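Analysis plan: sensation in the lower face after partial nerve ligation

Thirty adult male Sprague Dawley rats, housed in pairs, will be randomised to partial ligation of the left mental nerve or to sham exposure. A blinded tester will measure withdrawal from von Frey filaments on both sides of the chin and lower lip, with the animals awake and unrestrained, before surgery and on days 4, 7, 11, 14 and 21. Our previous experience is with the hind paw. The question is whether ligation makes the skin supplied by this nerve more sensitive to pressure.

Rats will be tested while feeding, because otherwise they investigate filaments near the face. Thresholds in this state average about 16–32 g, so our paw series, which stops at 15 g, will be replaced.

1. For about 12 days, train each rat to rear and eat a sweet biscuit continuously from the tester's fingers. Remove the food at once after snatching, which resembles withdrawal. Let submissive rats keep a cagemate present.
2. With ethical approval, fast rats overnight, test in the home cage next morning, and feed them afterwards. Hold fasting and rewards constant.
3. Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g filaments. Confirm that three baselines fall within this range. Allow for excluding roughly 5% of rats that refuse hand feeding or always respond to the weakest filament.
4. Begin at 8 g, pressing perpendicular to the skin and clear of the midline until the filament just bends. A flinch or fast withdrawal is positive. Slow turning or sniffing is negative. Repeat doubtful trials.
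5. Go down after positives and up after negatives, collecting six responses around threshold per side. Assign and flag 40 g if nothing evokes withdrawal.
6. Compute grams as 10^(X + kδ), with X the log10 of the final force, δ equal to 0.20, and k from Dixon's table.

The primary outcome will be the left side's change in log threshold from its own baseline, compared with shams. The right side will be analysed separately in the same way. After constriction, an uninjured side's threshold can roughly double within three weeks, so a left-right gap alone will not count as hypersensitivity. Ligation may well produce none.

The force range and drift rest on one laboratory's work in males. Our baselines and right-side time courses will show whether they hold here, and we will log appetite changes as a possible confound.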